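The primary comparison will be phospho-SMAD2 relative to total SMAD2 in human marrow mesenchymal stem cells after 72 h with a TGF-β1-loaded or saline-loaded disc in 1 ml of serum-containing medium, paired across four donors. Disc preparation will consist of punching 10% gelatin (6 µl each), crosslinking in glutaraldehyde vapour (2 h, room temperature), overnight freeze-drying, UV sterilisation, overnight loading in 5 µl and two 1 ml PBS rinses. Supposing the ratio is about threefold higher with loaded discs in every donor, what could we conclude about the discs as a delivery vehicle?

My first thought is about the glutaraldehyde, since nothing quenches it. Could enough leach out to distort signalling? Each disc holds only about 0.6 mg of gelatin, and overnight vacuum and two rinses should remove much of the free aldehyde, while serum amines will consume more. Both sets of discs get the same treatment, so toxicity would have to act very differently between them to create a threefold rise in a ratio already normalised to total SMAD2. I find that unlikely.

Aldehyde groups left on the gelatin could also tether or inactivate TGF-β1 during overnight loading. That loss could be appreciable, but it would reduce the response, so it limits what I can say about efficiency without explaining away a positive result. Freeze-drying and UV both come before loading and cannot directly damage the growth factor. Any TGF-β supplied by the serum, or effect of gelatin itself, is shared with the saline control.

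Then I wonder whether the signal could come from loading solution simply carried into the well. If roughly 5 µl follows the disc at each transfer, two 1 ml rinses dilute freely exchanging liquid about 40,000-fold. Even a 100 ng load would leave only a few picograms that way, too little to be a likely explanation. Brief rinses will not empty the gel's interior, but protein retained there and released later is exactly what I would call delivery.

I would conclude that the discs retain TGF-β1 through rinsing and deliver enough in active form to raise SMAD2 phosphorylation at 72 hours in all four donors. That supports them as a working delivery vehicle in vitro. It does not establish the fraction delivered or sustained release, since an early burst could still leave signalling elevated. To claim prolonged delivery, I would transfer discs to fresh cells daily and compare with a single soluble dose.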